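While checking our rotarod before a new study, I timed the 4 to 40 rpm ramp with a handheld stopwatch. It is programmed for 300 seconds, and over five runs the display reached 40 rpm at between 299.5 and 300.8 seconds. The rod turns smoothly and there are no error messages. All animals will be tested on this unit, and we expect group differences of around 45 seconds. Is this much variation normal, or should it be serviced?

That variation is normal, and the unit does not need servicing. All five runs were within 0.8 seconds of the programmed time, an error below 0.3% and about what you would expect from a handheld stopwatch and display updates.

Even if it all came from the machine, it would be negligible beside a 45 second group difference. Note the timings in your equipment log and go ahead with the study.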